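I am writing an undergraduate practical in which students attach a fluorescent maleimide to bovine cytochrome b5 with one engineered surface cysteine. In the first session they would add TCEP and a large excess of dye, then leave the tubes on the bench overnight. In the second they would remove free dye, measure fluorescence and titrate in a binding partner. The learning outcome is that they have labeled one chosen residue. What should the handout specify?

Have students reduce with 10 mM DTT for 30 minutes, then desalt thoroughly. The human T70C variant forms a disulfide dimer that DTT reduces but TCEP leaves intact, and your bovine mutant could share that behavior. Either the treatment conditions or the dimer itself might explain its survival. Overnight labeling would hide the problem, since dye on amino groups still fluoresces and reports binding.

Specify immediate labeling with fivefold dye for two hours, plus a nonreducing gel to verify monomer. Map the peptides from a pilot batch yourself, and keep the learning outcome if only cysteine carries dye.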